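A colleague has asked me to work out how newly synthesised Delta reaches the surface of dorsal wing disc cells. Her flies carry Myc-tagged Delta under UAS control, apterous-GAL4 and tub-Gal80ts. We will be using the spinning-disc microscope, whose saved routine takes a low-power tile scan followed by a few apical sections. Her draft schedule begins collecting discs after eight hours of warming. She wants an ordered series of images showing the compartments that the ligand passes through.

The usual approach is to wait for strong staining and then photograph the surface. By eight hours, though, the earliest molecules may have finished the trip, and adjacent labelled cells will be hard to tell apart. Gal80ts release can work much sooner. With Notch and hh-GAL4, two hours can give detectable protein in single, well-separated cells, still in the endoplasmic reticulum around the nucleus. Delta also starts in the reticulum and is under the same switch, so I should look early. The evidence is qualitative and limited to Notch, which means I must calibrate this driver and protein myself.

I will keep the larvae at 18 °C, move them to 29 °C for two hours, and fix a first group immediately, together with unshifted siblings.

The most important change is to the search. The saved routine could report a blank disc when useful cells are present. I will cover the dorsal compartment with a high-power objective and stack through the entire epithelium, taking ventral cells as background. I expect occasional positive cells with dark neighbours. If there are none, I will warm for longer, and if they touch, I will cut the time. Isolated cells will spare us from making clones.

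With the pulse settled, I will return warmed larvae to 18 °C and fix after one, two and four hours. For Notch, those times correspond roughly to Golgi, apical membrane, and endosomes, but Delta may need different intervals.

I will assign every location by co-staining. Calnexin will test the first perinuclear dots, which I could otherwise mistake for endocytosed ligand. Golgin84 will mark the Golgi, an apical marker will locate the surface, and Rab5 and Rab7 will identify endosomes. I will trust the series only if the signal advances in order. Any later mutant must come from the same insertion site, and I will promise only to detect large trafficking defects.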